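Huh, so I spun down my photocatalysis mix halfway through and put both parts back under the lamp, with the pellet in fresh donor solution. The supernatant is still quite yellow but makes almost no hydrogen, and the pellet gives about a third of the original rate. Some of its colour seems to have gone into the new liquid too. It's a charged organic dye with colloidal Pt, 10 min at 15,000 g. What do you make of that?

My best guess is that the active material is aggregated dye carrying Pt, in equilibrium with dissolved dye that does little alone. The pellet then partly redissolves in fresh solution, explaining the colour and some of the lost rate. However, the supernatant may simply lack Pt, and pelleting can clump the catalyst.

I'd repeat the split with equal purging and these checks:

1. Add fresh Pt to the supernatant. Hydrogen would mean it was short of catalyst.
2. Resuspend a pellet in its own supernatant. Full recovery implicates dye or Pt lost on separation, while poor recovery suggests clumping, so try brief sonication.
3. Add Pt to a pellet in fresh donor. If that doesn't help, dye loss is likelier.
4. If the dye is cationic and brightens on aggregating, titrate sodium iodide into the resuspended pellet (try around 25 mM in molar ascorbate). Excess ascorbate can dissolve such dyes, probably by replacing their counterion. Rising fluorescence and rate would indicate reassembly.

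Run an unspun control alongside, since ageing alone could lower the rate.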